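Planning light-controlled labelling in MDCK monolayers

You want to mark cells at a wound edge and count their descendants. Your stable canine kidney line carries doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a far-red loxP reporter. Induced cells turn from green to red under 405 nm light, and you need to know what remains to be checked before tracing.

**Likely trouble.** Cre caged at both ends can photoconvert in stable lines without recombining. It needs two cleavages to escape, which may leave too little free enzyme. Missing N-terminal Cre residues could also contribute, and the evidence is limited.

**Check.** Score the reporter five to six days after illumination. If nothing switches, confirm that constitutive Cre switches it. Neither colour change nor tamoxifen-driven nuclear entry proves activity.

**Remedy.** Rebuild as Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre with a free N-terminus and a glycine-serine linker of about seven residues. One cleavage now removes both cytoplasmic anchors. Keep both, because a single ERT2 leaks heavily.

**Remaining background.** Sort low and high expressers before adding the reporter. Titrate a 24-hour doxycycline pulse from around 2-10 nM, wash, and illuminate promptly. Start with three 30-second pulses at 0.5 mW/mm², four hours apart. Include untreated, light-only and doxycycline-only monolayers. Choose the condition with the highest (doubly treated − untreated)/(doxycycline-only − untreated) ratio that still labels enough cells, and expect some dark labelling to persist.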